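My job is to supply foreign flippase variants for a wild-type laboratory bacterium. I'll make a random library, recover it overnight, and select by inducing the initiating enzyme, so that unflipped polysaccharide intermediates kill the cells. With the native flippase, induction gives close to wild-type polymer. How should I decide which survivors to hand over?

Selection asks only whether there is enough activity, and where little is required, severe shortfalls go unseen. Sea urchin skeleton genes switch on even when β-catenin synthesis is blocked soon after fertilization, because a brief burst suffices. My colonies might likewise be living on a trickle of flipping, and I'd overrate them.

Hits from an inducible pathway often fail at native expression, perhaps because new activities tend to be weak. Good yield with the native flippase doesn't show that their burden will rise only slightly.

After discarding nonproducers and retransforming, I'll put every candidate at the native flippase locus, in cells with native initiation and an induced spare flippase. Dilution plates with and without inducer should show which can cope. I'll hand over those that still grow and make polymer once the spare is deleted.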